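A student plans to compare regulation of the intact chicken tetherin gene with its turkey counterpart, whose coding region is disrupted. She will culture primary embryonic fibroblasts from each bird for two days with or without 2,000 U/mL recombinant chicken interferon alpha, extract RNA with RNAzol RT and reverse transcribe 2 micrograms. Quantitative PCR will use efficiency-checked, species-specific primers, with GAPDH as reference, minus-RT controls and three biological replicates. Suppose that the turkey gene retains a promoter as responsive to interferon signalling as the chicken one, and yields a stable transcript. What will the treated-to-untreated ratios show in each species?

I notice that this assay is built around chicken interferon acting on chicken cells, so it relies on the turkey receptor recognising the same ligand. Type I interferons can be quite species-restricted, and a failure here would make a responsive promoter look dead. But chickens and turkeys are closely related galliform birds, and chicken type I interferon is known to act on turkey cells. The dose also helps. Since one unit roughly corresponds to a half-maximal antiviral effect, 2,000 U/mL would leave a substantial stimulus even with a tenfold loss of potency. Cross-reactivity would have to be very poor to abolish induction, which I think is unlikely. Measuring Mx in the same cDNA would confirm stimulation.

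I also wonder whether the broken coding region matters, since quantitative PCR needs a transcript that survives long enough to accumulate. Premature stop codons can trigger nonsense-mediated decay, but the transcript is stipulated to be stable, and its amplification does not require a functional protein. Each ratio is calculated within one species using checked primers, so differences in baseline expression or amplicon largely cancel.

I therefore expect treated-to-untreated ratios well above one in both species, with turkey tetherin clearly induced despite its disrupted coding region. The increases should be broadly comparable, plausibly severalfold to tens of fold as a rough estimate. They need not match exactly, because basal expression and interferon potency may differ, so I wouldn't read a modestly smaller turkey ratio as evidence of a weaker promoter.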